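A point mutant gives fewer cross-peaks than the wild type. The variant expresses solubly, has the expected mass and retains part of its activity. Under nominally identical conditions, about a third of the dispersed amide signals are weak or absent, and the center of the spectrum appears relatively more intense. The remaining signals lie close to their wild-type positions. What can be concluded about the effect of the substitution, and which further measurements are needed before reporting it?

The substitution most likely destabilizes part of the protein, causing microsecond to millisecond exchange or local unfolding while much of the fold survives. Missing peaks alone cannot establish this, and a partly unfolded population or self-association could contribute.

1. Check pH, concentration and integrity by SDS-PAGE, then repeat with a fresh preparation.
2. Map the losses onto the structure. Clustering suggests local change or an association surface.
3. Dilute fourfold and run SEC-MALS. Recovered peaks or excess mass indicate association.
4. Record spectra from 10 to 35 °C and with saturating ligand, which may restore signals.
5. Compare CD spectra and melting temperatures with wild type.
6. Measure 15N relaxation dispersion before claiming exchange, and heteronuclear NOEs before claiming disorder.

Until then, report selective signal loss with native-like shifts elsewhere.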